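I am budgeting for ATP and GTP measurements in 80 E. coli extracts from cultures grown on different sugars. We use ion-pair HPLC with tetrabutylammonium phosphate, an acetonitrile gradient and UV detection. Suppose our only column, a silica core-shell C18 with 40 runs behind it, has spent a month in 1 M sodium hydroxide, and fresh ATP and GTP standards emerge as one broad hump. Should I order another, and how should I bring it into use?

The usual response to ruined peaks is to buy a column, and its flaw is that a recoverable one sometimes gets thrown away. With E. coli extracts under ion-pair conditions, at least one core-shell C18 splits the ppGpp peak after 30–50 runs, although it reportedly serves for about 250. Washing with 50 mM EDTA at pH 8.0 brings that peak back. A misshapen ppGpp peak alone is therefore a poor reason for replacement.

Your case differs because of the sodium hydroxide. Strong alkali dissolves silica and strips its bonded phase, and no wash can rebuild either. The peaks that have failed are also the very ones you need to quantify. The low injection count does not matter here, and you can replace the column in the ordinary way.

1. Remove the damaged column and label it so that nobody reuses it. Discard any guard cartridge that shared the exposure.
2. Flush the instrument with water, with no column attached, until the effluent is no longer alkaline.
3. Fit a new column of the same specification and condition it as the manufacturer directs. Pass mostly water through it before introducing phosphate, so that salt does not precipitate.
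4. Equilibrate with fresh ion-pair mobile phase and run blank gradients until the baseline is repeatable.
5. Inject fresh ATP and GTP separately and then together. Confirm that they separate with steady retention times, and save the traces as references.
6. Prepare calibration curves covering the expected concentrations, and run the extracts in random order with a standard mixture every ten injections.
7. Afterwards, rinse out the salts and store the column in the recommended solvent.

This single C18 method covers both of your analytes, so there is no second separation to budget for. Order the replacement now.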